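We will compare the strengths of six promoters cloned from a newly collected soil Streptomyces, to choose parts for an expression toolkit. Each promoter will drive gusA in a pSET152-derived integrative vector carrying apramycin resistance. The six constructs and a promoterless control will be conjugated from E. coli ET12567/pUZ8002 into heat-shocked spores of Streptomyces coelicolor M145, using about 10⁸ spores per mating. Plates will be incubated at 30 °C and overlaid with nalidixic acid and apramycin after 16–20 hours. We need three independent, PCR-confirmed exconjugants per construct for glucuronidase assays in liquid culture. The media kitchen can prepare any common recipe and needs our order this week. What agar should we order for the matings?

The promoters come from an unfamiliar isolate, but the recipient is M145, so the plates need to suit ordinary S. coelicolor germination and contact with the E. coli donor. Mannitol soya flour agar with magnesium chloride is the natural starting point, provided that its ingredients do not interact badly with these constructs.

Soya flour brings plant glycosides as well as nutrients, and the exconjugants will make glucuronidase. If the enzyme released something toxic, the strongest promoters could be selectively lost. However, soy isoflavones are mainly glucosides, and the glucuronic acid in the major soy saponins is capped by other sugars, making it a poor target for an enzyme that removes terminal residues. That is too weak a concern to justify abandoning a medium that supports efficient mating.

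Mannitol and soy nutrients might regulate some of the promoters, but strength will be measured after fresh growth in liquid, so expression on the mating plate should not carry through. The agar is opaque and M145 makes blue pigment, which would hamper a color screen, but these colonies will be identified by resistance and PCR.

Magnesium helps conjugation while also tending to weaken aminoglycoside uptake. At 10 mM, it should leave the usual apramycin overlay adequately selective. Nalidixic acid suppresses the donor without necessarily removing its DNA, so residual E. coli could give a misleading positive PCR on any agar. With about 10⁸ spores, a donor that avoids methylation-dependent restriction and an efficiently integrating vector, three independent exconjugants per construct is a modest target.

I would order mannitol soya flour agar, containing 20 grams each of mannitol, soya flour and agar per liter, with sterile magnesium chloride added to 10 mM after autoclaving. I am confident that it will serve all seven matings. The one precaution I would take is to restreak exconjugants on apramycin and nalidixic acid before PCR, so that donor carryover is not mistaken for successful transfer.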